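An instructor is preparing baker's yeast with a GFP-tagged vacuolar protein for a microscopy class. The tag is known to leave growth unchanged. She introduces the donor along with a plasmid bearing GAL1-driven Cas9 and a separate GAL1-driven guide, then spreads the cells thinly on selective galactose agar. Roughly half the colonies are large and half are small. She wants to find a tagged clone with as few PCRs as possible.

Let r be the fraction of a size class whose plasmids recombined between their two GAL1 promoters before editing. If those plasmids cannot edit, and intact ones succeed with probability e, the tagged fraction is about e(1 − r). Recombinants probably escape the strain of nuclease expression and break repair, so r is higher among large colonies and their tagged fraction is lower. The tag's harmlessness does not change this argument. She should therefore spend her PCRs on small, isolated colonies, adding several large ones if the vector is untested.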